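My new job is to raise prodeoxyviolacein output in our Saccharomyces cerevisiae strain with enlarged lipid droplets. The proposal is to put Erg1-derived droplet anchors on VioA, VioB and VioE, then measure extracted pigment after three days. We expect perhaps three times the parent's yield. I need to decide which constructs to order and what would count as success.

Ordinarily I would anchor all three and compare with the parent, but even a threefold gain could hide a loss. In this system, a combination can yield less than half what the best single fusion does, probably because the proteins compete for droplet surface. I'll start with VioE alone, since the last enzyme usually has the most hydrophobic substrate. Findings vary between labs, so I'll run any combination beside my best single fusion and the parent, in triplicate with matched promoters and copies. Extra anchors stay only if they win.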